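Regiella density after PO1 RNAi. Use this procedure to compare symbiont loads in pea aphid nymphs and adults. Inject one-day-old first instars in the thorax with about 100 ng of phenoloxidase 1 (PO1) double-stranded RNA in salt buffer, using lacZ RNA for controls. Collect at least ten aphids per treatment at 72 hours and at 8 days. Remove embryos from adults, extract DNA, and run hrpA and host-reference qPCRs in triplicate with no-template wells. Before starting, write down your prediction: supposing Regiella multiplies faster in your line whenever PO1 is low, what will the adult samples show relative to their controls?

The obvious prediction is that adults given PO1 dsRNA will carry more Regiella than lacZ controls, seen as a higher ratio of hrpA to the host reference gene.

What could undo this is fading of the knockdown. A single dose is degraded and diluted as the aphid grows, so PO1 expression may be partly or fully restored by day 8. However, the qPCR measures a bacterial population accumulated over the whole period. If Regiella multiplies faster for the first several days and then returns to the control rate, it continues from a larger base and keeps its proportional lead. For illustration, one extra doubling during the knockdown leaves a twofold difference, however many doublings both groups share afterwards.

To erase that lead, recovering aphids would have to kill the surplus bacteria or hold their growth below the control rate, or both groups would have to reach the same ceiling. Restoring normal PO1 does not in itself imply either, and only a few days are available for catching up. The starting dose is also large for so small an insect, and day 8 is only the beginning of adulthood. Fading is therefore more likely to limit how far the gap widens than to close it.

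The original prediction holds. Record that adults should show higher Regiella density than their controls, with a difference probably at least comparable to that at 72 hours, even if PO1 expression has recovered.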